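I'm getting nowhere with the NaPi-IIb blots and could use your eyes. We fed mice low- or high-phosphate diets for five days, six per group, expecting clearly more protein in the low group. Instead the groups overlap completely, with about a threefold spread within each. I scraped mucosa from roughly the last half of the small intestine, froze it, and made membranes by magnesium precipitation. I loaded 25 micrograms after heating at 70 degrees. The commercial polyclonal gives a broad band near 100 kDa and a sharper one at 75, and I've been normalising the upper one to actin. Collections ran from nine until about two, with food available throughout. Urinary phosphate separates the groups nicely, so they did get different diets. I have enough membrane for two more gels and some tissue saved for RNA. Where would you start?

I'd start with the segment you sampled. Mouse NaPi-IIb is concentrated in the ileum, so scraping roughly half the intestine adds variable amounts of low-expressing jejunum, which could explain both the spread and the overlap. Next come band identity, heat aggregation and uneven brush-border enrichment. The broad 100 kDa band is plausible for glycosylated NaPi-IIb, but unproven.

Run qPCR first to spare your membranes, measuring Slc34a2 and an ileal marker such as Fabp6. If both track the blot signal across animals, sampling is the likely culprit. Flat mRNA wouldn't exclude a protein response.

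Use gel one on pooled membranes, comparing 70 degrees with 15 minutes at room temperature, and loading 10 versus 25 micrograms to check saturation. Include a PNGase F lane, where the real band should shift down, and knockout ileum if obtainable, or otherwise duodenum as a near-negative. If neither band behaves, change antibody.

On gel two, run all twelve under the best conditions and normalise to total protein. Compare alkaline phosphatase activity with any saved homogenate, expecting roughly tenfold enrichment.

If they still overlap, repeat with a measured segment, say the last 6 to 8 cm before the caecum, rinsed cold and scraped with protease inhibitors. Collect within two hours, alternating groups, because time since feeding may add noise. Plotting your existing values against collection time checks that for free. Before repeating, compare the diets' pH in water slurries, since dihydrogen phosphate salts acidify food and might mask the intestinal response. That effect is uncertain and may not apply to mouse ileum, so if they differ, test it with an extra high-phosphate group, pH-matched by blending monobasic and dibasic salts.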